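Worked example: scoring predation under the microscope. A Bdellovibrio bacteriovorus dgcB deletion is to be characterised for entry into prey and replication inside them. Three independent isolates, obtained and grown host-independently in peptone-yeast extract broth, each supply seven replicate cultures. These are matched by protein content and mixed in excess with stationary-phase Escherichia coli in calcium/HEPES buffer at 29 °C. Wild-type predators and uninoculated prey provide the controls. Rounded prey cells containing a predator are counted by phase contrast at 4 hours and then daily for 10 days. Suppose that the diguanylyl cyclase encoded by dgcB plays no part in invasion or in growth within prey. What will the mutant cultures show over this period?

I am imagining these cultures wrongly suggesting that dgcB is needed for predation, while both controls behave. What could the controls miss? The mutants were selected for host-independent growth, which usually involves secondary mutations, often at the hit locus, and ordinary wild-type predators do not share that history. Such strains can prey less efficiently regardless of dgcB.

How severe would that have to be? To give a false negative, all three independent isolates would have to lose predation almost completely. Host-independent isolates generally remain able to invade and replicate in prey, although prolonged passage without prey can erode this. With freshly obtained isolates, excess predators and ten days of observation, I expect a delay at worst, and complete failure in all three seems unlikely.

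I also wonder about matching by protein. Host-independent cultures contain long, pleomorphic cells, so equal protein supplies fewer small, motile attackers. That could lower the 4-hour count, but even a modest invading fraction will produce progeny that attack the remaining prey.

So I expect the mutant cultures to show predation. Rounded E. coli bdelloplasts containing a predator should appear, possibly at 4 hours and otherwise within the first few days. The predators inside will elongate, divide and escape, and prey numbers will fall, with bdelloplasts becoming scarce again as prey run out. Uninoculated prey will stay largely intact. The mutants may lag behind wild type, and I would attribute such a lag to dgcB only if it persisted against host-independent isolates with the gene intact.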